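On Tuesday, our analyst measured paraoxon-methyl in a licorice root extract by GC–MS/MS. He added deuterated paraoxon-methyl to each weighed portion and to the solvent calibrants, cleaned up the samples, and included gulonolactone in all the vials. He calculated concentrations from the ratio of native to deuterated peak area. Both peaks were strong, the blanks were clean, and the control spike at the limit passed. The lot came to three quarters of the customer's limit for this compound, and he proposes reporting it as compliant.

His conclusion is sound. A reviewer has reason to pause over this compound when its raw peak area in a herbal extract is compared directly with areas from solvent standards. In that arrangement, paraoxon-methyl, like fenchlorphos oxon, can appear at roughly half its actual level despite gulonolactone on both sides. The protectant may even contribute by interacting with the matrix, though that explanation is not established. Three quarters of the limit would then be grounds for a hold.

This analyst, though, quantified against the deuterated form of the same compound, added before extraction. It passes through the cleanup, inlet and column with the native residue and suffers essentially the same proportional losses. If both peaks are halved, their ratio stays the same, and so does the calculated concentration. His control spike confirms that the calculation works at the level where the decision is made.

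No recovery factor or extra injection without protectant is called for, and multiplying by two would wrongly fail the lot. Approve the paraoxon-methyl result as calculated and issue the report in the usual way.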